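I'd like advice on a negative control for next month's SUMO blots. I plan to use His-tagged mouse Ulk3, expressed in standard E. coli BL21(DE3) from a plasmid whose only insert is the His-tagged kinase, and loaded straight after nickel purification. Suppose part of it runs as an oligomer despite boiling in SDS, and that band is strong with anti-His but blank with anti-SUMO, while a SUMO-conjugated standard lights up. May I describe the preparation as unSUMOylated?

Yes, you may. A blank oligomer band deserves suspicion when the protein has had an opportunity to acquire SUMO, as it would in animal cells or a conjugation reaction. SDS-resistant oligomers of Ulk3 and fly Fused hide attached SUMO from antibodies, so material from those sources needs to be isolated and converted to monomers before a negative is believed.

Your source settles the matter. Ordinary E. coli has no SUMO conjugation system, your construct has no SUMO tag, and you are supplying neither SUMO nor its enzymes. The oligomer has no SUMO to hide, and days spent dissociating it would add nothing.

Prepare the control in the normal way, load an amount comparable to the Ulk3 in your test lanes, and keep the conjugated standard on the same membrane. Probe for His to confirm transfer and for SUMO to check antibody background. State the bacterial origin in your methods, and label both the monomer and the oligomer as unSUMOylated.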